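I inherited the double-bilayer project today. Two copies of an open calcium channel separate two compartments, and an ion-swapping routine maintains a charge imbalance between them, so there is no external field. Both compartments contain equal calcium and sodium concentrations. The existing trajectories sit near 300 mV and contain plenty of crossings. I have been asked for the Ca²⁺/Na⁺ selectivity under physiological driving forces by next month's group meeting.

First I need to reduce the charge imbalance until the membrane voltage is about 100 mV or less, and rerun the mixture. The filter feels a voltage however I generate it. Selectivity depends on bound calcium obstructing sodium, and in simulations a preference of tens to one can disappear by 200 mV. Plentiful crossings at 300 mV could give me a precise ratio that is more than tenfold too low for my purpose.

There is no input field to put into V = fELz, so I will get the voltage by integrating the simulated charge density twice, checking how any charge scaling enters. I will count each channel separately, since the two may experience opposite polarities.

I should budget for only a few calcium crossings per microsecond and far fewer sodium crossings. That means replicates totaling tens of microseconds, with a counting interval on the ratio.

I don't know this channel's threshold. To check, I will compare sodium conductance and filter occupancy with and without calcium at each voltage. The old trajectories get their own row in the table.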